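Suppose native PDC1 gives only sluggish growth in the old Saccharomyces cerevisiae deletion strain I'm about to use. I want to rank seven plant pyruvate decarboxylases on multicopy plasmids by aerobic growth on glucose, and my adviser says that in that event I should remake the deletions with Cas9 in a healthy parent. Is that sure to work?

Yes, rebuilding has worked in practice, though other strain changes may have helped, so your new host needs testing. Without it, a growth-capped host can make enzymes differing about 30-fold in activity appear equivalent.

After rebuilding, compare replicates of empty vector, PDC1 and a weak but functional decarboxylase with the wild-type parent in your glucose medium. Rank by growth once PDC1 clearly beats the weak enzyme and restores most of the parent's rate (roughly 70% can suffice). Otherwise, rank your seven by their activities in extracts.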